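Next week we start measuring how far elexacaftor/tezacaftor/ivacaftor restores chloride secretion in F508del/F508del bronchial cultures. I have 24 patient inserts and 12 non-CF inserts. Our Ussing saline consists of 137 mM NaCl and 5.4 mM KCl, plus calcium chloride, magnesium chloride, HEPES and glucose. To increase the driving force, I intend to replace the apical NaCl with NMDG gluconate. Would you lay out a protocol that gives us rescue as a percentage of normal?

Make two changes first: put phosphate in the saline and keep sodium in the apical bath. Corrected F508del current is lower without phosphate, and the enhancement needs apical sodium. Non-CF current shows no such phosphate dependence, so your design would probably understate rescue while the controls looked fine. Phosphate in the growth medium will not protect you.

1. Prepare both baths with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄. These contribute 4.9 mM potassium, so lower your KCl to 0.5 mM.
2. Store calcium apart from phosphate. Once the solution is mixed, warm it to 37°C, bring it to pH 7.4 and inspect it for precipitate.
3. Build the gradient with sodium gluconate in place of NMDG gluconate.
4. Prepare phosphate-free comparison baths by substituting 4.9 mM potassium gluconate for the two phosphate salts. Match chloride and pH.
5. Treat twelve patient inserts with the drugs and twelve with vehicle. Divide each group, and the non-CF inserts, evenly between the two bath conditions.
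6. Mount the inserts and let them settle. Add apical amiloride, then forskolin, then CFTRinh-172, waiting for a plateau each time.
7. Take I as the fall after CFTRinh-172. Triple therapy produces considerable current before stimulation, which the forskolin step alone would miss.
8. Calculate 100 × I(treated)/I(non-CF) from the phosphate-containing runs, and present the vehicle result next to it.
9. Calculate I(with phosphate)/I(without) for each group. Expect a value above one for treated cells and close to one for non-CF cells.

That last comparison is worth the inserts, because the supporting evidence is sparse and covers a single phosphate concentration, higher than that in plasma. Publish the full bath recipe with your percentage, and avoid treating it as a prediction of clinical benefit.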